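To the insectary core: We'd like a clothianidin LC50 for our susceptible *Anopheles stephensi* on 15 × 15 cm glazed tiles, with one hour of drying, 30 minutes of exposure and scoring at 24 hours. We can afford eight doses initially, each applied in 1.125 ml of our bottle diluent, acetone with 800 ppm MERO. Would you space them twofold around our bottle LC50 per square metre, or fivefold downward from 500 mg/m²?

Thanks for the details. Your first design relies on a curve from one exposure system to locate the curve in another. Close spacing buys precision when that guess is good, but if the new system shifts potency, every point can land on the same flat stretch.

With an insecticide in plain acetone, the bottle value would be a fair guide. Compounds that require MERO can need about 10–200 times more on tiles, a difference nobody has yet explained. At 800 ppm, clothianidin may be over a hundred times weaker, while your twofold series reaches only about elevenfold above its centre. You would probably get few deaths and no LC50.

We recommend the fivefold series, but let us settle the diluent before running it. Clothianidin responds much more strongly to MERO on tiles than in bottles, so changing it later would mean starting again. Expect an LC50 around 50 mg/m² at 800 ppm and around 1 mg/m² at 2000 ppm, treating both as rough guides.

We would check your colony's tolerance of 2000 ppm alone, then use it throughout, diluting from 10 mg/ml to span 500 to about 0.006 mg/m². Save the close spacing for a second round, around the transition, on independently coated tiles.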